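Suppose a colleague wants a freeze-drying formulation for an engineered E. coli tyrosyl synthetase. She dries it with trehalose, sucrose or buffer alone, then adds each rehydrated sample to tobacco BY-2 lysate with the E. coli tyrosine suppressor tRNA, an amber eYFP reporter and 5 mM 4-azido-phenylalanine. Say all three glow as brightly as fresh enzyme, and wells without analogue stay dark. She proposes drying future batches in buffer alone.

These readings cannot justify that choice. In BY-2 lysate, this tRNA and analogue give readthrough without added synthetase, so even a dead preparation could pass.

She should repeat the comparison with wells lacking only the enzyme and with an amber-free reference. For each formulation, subtract the enzyme-free signal and divide by the blank-corrected reference. Only a reproducible gain counts as surviving activity. If even fresh enzyme gives none, she should titrate it from zero, first trying less analogue or tRNA if signals approach the reference. She should then choose the formulation by its gain.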